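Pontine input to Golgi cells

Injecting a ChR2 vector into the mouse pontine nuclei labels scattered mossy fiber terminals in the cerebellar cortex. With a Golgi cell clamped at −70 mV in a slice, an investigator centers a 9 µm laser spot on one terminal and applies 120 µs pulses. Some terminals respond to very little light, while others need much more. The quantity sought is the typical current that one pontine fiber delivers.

Release from a briefly illuminated terminal can be graded. Close to threshold, successes may arrive several milliseconds late, vary in timing and resemble miniatures, probably because slow depolarization reduces calcium entry. The electrical convention of 50% failures can thus miss more than half the unitary amplitude.

The remedy is a separate recruitment curve for each terminal. Deliver 80–100 pulses at each of several energies, starting below threshold, and detect events for at least 10 ms. Plot success amplitude, failure rate, latency and jitter. Average successes only at the lowest energy where amplitude and failures have both plateaued, with roughly 1–2 ms latency and 0.1–0.2 ms jitter. To compare terminals, normalize energy to the midpoint of a sigmoid fitted to the mean response.

It is the narrow beam that isolates the fiber. Moving it in 2 µm increments should extinguish the working response within about one diameter. Avoid surplus energy, which can recruit neighbors, and verify TTX sensitivity.

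Not every laboratory sees small threshold responses, so check your own against miniature and electrically evoked currents.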